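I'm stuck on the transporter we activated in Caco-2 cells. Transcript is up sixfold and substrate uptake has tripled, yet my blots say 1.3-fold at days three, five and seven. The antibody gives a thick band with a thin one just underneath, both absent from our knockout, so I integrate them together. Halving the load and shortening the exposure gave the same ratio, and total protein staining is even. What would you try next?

I'd first quantify the two bands separately, using the images you already have. The knockout shows that both depend on your gene, but not that both rise with extra transcription. They may be different forms, and the thick one dominates the sum. If the thin band starts at a tenth of the signal and rises fourfold while the thick one stays flat, the total rises exactly 1.3-fold. Your controls already make saturation, loading and timing unlikely explanations.

Not every doublet behaves this way, so check yours. Divide each band's normalized signal by the control mean for that same band, keeping each in its linear range with separate exposures if needed. If only one responds, confirm it in independent samples, ideally with a second antibody, and report both bands.

Often the thick upper band is the mature glycosylated protein and the thin one its ER precursor, though it could be another isoform, so label them by apparent mass until you've tested this. Run untreated, Endo H and PNGase F samples on a longer gel, denaturing at 37°C. A precursor shifts with Endo H, and glycoforms collapse into one band with PNGase F. If two bands persist, check by isoform-specific qPCR whether you've induced a shorter variant. A rise in precursor alone would show increased synthesis, but wouldn't explain the uptake.

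The most informative new experiment is surface biotinylation, since uptake depends only on the pool at the plasma membrane, and that can triple with little change in the total. Label with 0.5 mg/ml sulfo-NHS-SS-biotin for 30 minutes on ice, quench with 100 mM glycine and pull down with streptavidin. Blot the input and surface fractions, again measuring each band separately, with GAPDH to check for leaky cells. Label the side you measure uptake from, using filters if it's basolateral. Confocal staining, with the knockout as your control, is a reasonable fallback.

You could also be losing protein during preparation, because transporters aggregate when boiled and can resist mild detergents. Look for signal in the wells and the discarded pellet, and compare your usual prep with direct lysis in 2% SDS, warmed at 37°C for 30 minutes.

If both bands are flat at the surface too, apply the same activation to the knockout and measure uptake. A persisting increase points to another carrier or a leakier monolayer. If it disappears, your transporter is probably working harder per molecule, and I'd accept the 1.3-fold as real and measure Km and Vmax.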